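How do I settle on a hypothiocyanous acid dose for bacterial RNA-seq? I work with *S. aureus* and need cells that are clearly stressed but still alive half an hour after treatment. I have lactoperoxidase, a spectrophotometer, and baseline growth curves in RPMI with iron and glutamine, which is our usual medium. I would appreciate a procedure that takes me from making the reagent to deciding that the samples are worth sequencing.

Do your titration in LB. Although RPMI has little reduced thiol and seems less likely to quench HOSCN, *S. aureus* COL is harder to inhibit in it. A dose of 250 µM buys a pause of roughly two hours in LB and hardly any in supplemented RPMI. You would probably need at least double the dose in RPMI, which a dilute enzymatic stock may not deliver.

1. Prepare HOSCN with lactoperoxidase just before use, and remove the enzyme by filtration.
2. Assay the filtrate with 2-nitro-5-thiobenzoate. In a 1 cm cuvette, the concentration in mol/L is the fall in A412 multiplied by the dilution factor and divided by (2 × 14,150).
3. Bring three independent LB cultures to an OD540 of 0.5 and divide each into five. Always use this density, since the cells themselves detoxify HOSCN.
4. Dose once with approximately 0, 95, 135, 175, or 250 µM. Top up with buffer to equal volumes, or dilution will look like inhibition.
5. Track growth for about four hours so that you see the recovery.
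6. Pick a concentration whose delay extends past your harvest. For 30 minutes, about 175 µM is a good choice.
7. Compare viable counts before treatment and at harvest. They should not fall, and OD alone cannot tell you this because survivors regrow.
8. Verify induction of *merA*, the HOSCN reductase gene, before sequencing. Look for something like 30-fold on a Northern blot, equivalent to around 100-fold by RNA-seq.

If your question requires RPMI, first apply your top dose to both media from one batch. A delay only in LB points to the medium, while no delay in either calls the stock into question. Cells that keep growing in RPMI may still change their transcription.

The medium effect is unexplained and rests on limited evidence from COL at up to 250 µM. Titrate again for another strain, density, or medium, and do not carry the ranking over to hypochlorous acid.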